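**Reviewing measurements near a boundary**

A late patch on a mouse heart's voltage map is easily read as slow conduction. Over the thin right ventricle, though, the dye signal can have a second rise, probably from the septum underneath, which drags the apparent activation time later.

Biofilm images invite a comparable mistake. Cells that have only sunk to the chamber floor are stained along with attached ones, making a poor coloniser look better than it is until the channel is flushed. Each measurement assigns its target something from next door.

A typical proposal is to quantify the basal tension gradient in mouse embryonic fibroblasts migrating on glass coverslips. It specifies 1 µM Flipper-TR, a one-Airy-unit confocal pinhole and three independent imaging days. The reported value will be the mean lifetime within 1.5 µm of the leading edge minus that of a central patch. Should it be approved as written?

At the outline, the upper membrane joins the basal signal, much as the septum seems to join the ventricle's. On glass it reads about 0.25 ns higher, so the proposal could roughly double a true gradient of 0.2 ns, or report one that is absent. There is no equivalent of flushing here, so the separation must rely on profile shape.

The outer 1–2 µm forms a high-lifetime rim, probably from this overlap, even without protrusion. The protrusion-driven gradient continues roughly linearly for at least 10 µm. Amend the analysis as follows.

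1. Assign front and rear from edge motion, and bin lifetime every 0.5 µm inward.
2. Find where the pooled rear profile flattens, starting with 2–3 µm, and exclude that width at both ends.
3. Fit each front from there to 10–12 µm, stopping earlier if pooled profiles flatten.
4. Check that rear slopes are near zero, and report front slopes in ns/µm, using one window throughout.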